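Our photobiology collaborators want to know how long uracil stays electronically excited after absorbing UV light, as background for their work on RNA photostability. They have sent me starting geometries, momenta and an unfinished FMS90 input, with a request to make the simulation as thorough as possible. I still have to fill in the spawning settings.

Being thorough cannot mean turning omax up. It is both a floor on parent-child overlap at the spawning point and a ceiling on the back-propagated child's overlap with the existing basis. A floor of 0.9 or a ceiling of 0.1 can throw away children needed to carry population down, making uracil seem to stay excited too long. I will enter 0.5. Since the recommended 0.4–0.6 interval is a rule of thumb, I will also try both ends from identical starting points and compare the populations.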